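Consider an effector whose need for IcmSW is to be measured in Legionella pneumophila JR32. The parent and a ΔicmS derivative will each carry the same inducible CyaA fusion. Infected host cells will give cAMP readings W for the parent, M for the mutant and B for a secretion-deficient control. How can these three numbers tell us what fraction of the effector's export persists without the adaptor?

As a simple model, let signal above background be proportional to fusion abundance F and apparatus capacity C. Let a be the fraction of export retained without the adaptor. Then W − B = kFC and M − B = kF′C′a, where primes mark the mutant. Dividing gives:

R = (M − B) / (W − B) = (F′/F)(C′/C)a.

Thus R estimates a when abundance and capacity both match. A fusion blot tests abundance. Matching growth phases cannot guarantee capacity, because in Lp02 the coupling protein DotL declines in stationary ΔicmS cells and persists in wild type. That is not established for JR32, but avoiding it is cheap. Induce in early exponential phase for 2.5 hours and harvest both strains in late exponential phase.

To test capacity, include RalF, an independent effector for which a is about one, so that its R estimates C′/C. Include SdeA to show what dependence looks like. If RalF's ratio is low, investigate DotL, viability and the strain. If it is near one, take your effector's R as its estimate of a.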